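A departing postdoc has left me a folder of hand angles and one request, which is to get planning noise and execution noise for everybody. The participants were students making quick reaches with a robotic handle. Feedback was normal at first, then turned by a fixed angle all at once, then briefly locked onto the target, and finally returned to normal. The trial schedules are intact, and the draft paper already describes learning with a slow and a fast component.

Reaches become more variable early in adaptation, when the fast state is largest, and that state's noise seems to grow with its size. If I force constant variances, I will credit execution with too much and planning with too little, and the average curves will give no warning.

My planning covariance should therefore be Q = diag(s², s² + κ²x_f²). The states x = [x_s, x_f]ᵀ evolve as x_next = Fx + bu + gv + w, where w has covariance Q, u is the compensation needed, and b holds the learning rates. Hand angle is y = cᵀx + v, with c = [1, 1]ᵀ and execution variance Var(v) = σ².

Putting retentions on the diagonal of A, I need F = A − bcᵀ and g = (q−1)b under feedback. Locked trials need F = A, g = qb and u = 0. The fitted q, from zero to one, says how much execution noise the learner anticipates.

For individual maximum-likelihood fits, my Kalman filter carries mean m and covariance P:

```
S = cᵀPc + σ²;  y ~ N(cᵀm, S)
K = (FPc + gσ²)/S, or 0 if y is missing
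m_next = Fm + bu + K(y − cᵀm)
P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ
x_f² ≈ m_f² + P_ff
```

Could big errors simply make the next movement sloppier? I will set κ = 0 and try execution variance σ² + λ²(previous error)², as well as plain σ². I will record AIC, but I expect more from the residual time course.

That means taking data minus each noise-free trajectory, leaving the innovations aside, and averaging everyone's variance and lag-one autocovariance over rolling 21-trial windows. Simulations from all three fits get the same treatment. Sloppy execution invites reversals, pushing early autocovariance down, and should make washout variance jump. Noisy plans carry forward, pushing autocovariance up.

Scaling has only modest support and may partly reflect re-aiming, so I will follow what these plots show. If it holds, the paper gets σ², s², κ, q and mean fast planning variance across trials, with precision and bias checked by refitting each model's simulations.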